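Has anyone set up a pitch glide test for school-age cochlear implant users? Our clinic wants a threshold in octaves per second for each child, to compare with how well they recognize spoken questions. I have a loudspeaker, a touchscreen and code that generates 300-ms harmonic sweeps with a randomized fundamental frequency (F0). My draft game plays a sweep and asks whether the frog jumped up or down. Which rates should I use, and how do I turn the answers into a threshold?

Change the question first. Listeners tend to call high sounds "up" and low sounds "down", even when F0 is randomized. Steep falls that start high can therefore be called "up", and a constant bias parameter cannot repair this. Use three frogs in an odd-one-out game, where a shared F0 range largely removes the problem.

1. Pick a base between 100 and 150 Hz for each trial. Generate a rise and a fall that both cover base to base × 2^(rate × 0.3).
2. Have the first frog play either one at random. The others play a copy and its reversal in random order, with 300-ms gaps. Ask which differed from the first. Vary levels by only ±3 dB, since odd loudness attracts choices.
3. Practice near 11 octaves/s until 16 of 20 answers are right. After several failed blocks, try 21, then stop. Steeper sweeps largely leave the range of temporal pitch.
4. Shuffle rates doubling from 0.17 to 11 octaves/s, with ten trials per rate and direction, then shift the range to bracket the child's transition. Expect thresholds around 2.5 octaves/s with wide variation, roughly five times those of hearing peers.
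5. Fit separate Weibull functions of log rate for rising and falling targets, weighted by trial count. Children often level off well below perfect, so use loose Gaussian priors of 50 ± 10% for the floor and 0 ± 30% for lapses.
6. From the fits, calculate d′ = z(P_rising) + z(P_falling), where z is the inverse normal function. Report the rate at d′ = 0.77 and state that convention. Higher criteria run into the plateau. Mark curves that never cross as unmeasurable.

These numbers rest on limited evidence, so inspect your own data by direction. Opposite trends against base F0, or declining scores on steep falls, signal responding by height.

Three frogs can feel harder, and success does not prove that a child hears direction. If naming direction matters for your speech comparison, use up/down with those checks and the same low criterion.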